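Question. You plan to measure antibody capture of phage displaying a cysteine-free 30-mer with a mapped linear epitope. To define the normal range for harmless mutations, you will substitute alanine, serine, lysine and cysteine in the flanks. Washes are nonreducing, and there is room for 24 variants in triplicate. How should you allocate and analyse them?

Model answer. The design pools different changes as though all were neutral. If one kind systematically alters recovery, pooling disguises a bias as random scatter. Cysteine could drag this reference range downwards, so that real binding defects pass as normal.

In the related PepSeq assay, a lone cysteine tends to lower enrichment even far from the epitope, rather than adding avidity, for reasons still unproven. Other flanking changes move scores substantially in both directions. For phage, this is only a suspicion.

Put each of the four residues at the same six flanking positions, and run wild type alongside. This separates residue effects from position effects, which replication alone cannot do. Calculate the median variant-to-wild-type ratio for each residue. A cysteine penalty should appear as low ratios across positions. If it does, report it separately and build the range from the other three residues.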